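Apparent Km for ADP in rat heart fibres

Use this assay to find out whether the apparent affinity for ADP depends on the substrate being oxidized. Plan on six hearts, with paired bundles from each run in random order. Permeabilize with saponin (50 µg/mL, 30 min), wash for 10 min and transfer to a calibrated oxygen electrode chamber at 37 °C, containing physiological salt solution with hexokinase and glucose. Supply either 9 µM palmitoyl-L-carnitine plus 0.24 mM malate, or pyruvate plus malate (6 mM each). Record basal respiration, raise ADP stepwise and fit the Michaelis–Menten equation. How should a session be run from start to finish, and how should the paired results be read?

A consistent difference in Km between paired bundles indicates that apparent ADP affinity depends on the substrate, with the lower Km meaning higher affinity.

Palmitoyl-L-carnitine is an amphiphile, so could it lower Km simply by damaging the outer mitochondrial membrane and letting ADP in? That would require enough to accumulate in the membrane to disrupt it. Such damage is generally a concern at tens of micromolar and above, whereas 9 µM is at the low end of the range used to support well-coupled respiration. The compound also binds to other proteins and membranes in the bundle and is steadily oxidized. Detergent action is therefore an unlikely explanation at this dose.

To run a session, calibrate the electrode at air saturation and zero oxygen at 37 °C. Excise the heart into ice-cold relaxing solution, tease out similar bundles of a few milligrams, and permeabilize and wash them in the cold with gentle mixing. Following the randomized order, place a bundle in the stirred chamber with its substrates and record a stable basal rate. Add ADP cumulatively from about 10 µM to 2 mM, moving on as soon as each slope is steady and keeping oxygen well above limiting levels. Hexokinase and glucose regenerate ADP, holding each concentration nearly constant. Finish with the usual cytochrome c addition, which should cause little stimulation in an intact preparation. Recover, dry and weigh the bundle, then rinse the chamber with ethanol and water before running its partner.

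Subtract basal respiration and fit Km and Vmax for each bundle. Expect a Km of roughly a few hundred micromolar with pyruvate. Compare log Km by a paired t test across the six hearts, and report the mean ratio with its confidence interval. A palmitoyl-L-carnitine to pyruvate ratio reliably below one means that apparent ADP affinity is higher during fatty acid oxidation, while a narrow interval around one means that substrate makes little difference.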